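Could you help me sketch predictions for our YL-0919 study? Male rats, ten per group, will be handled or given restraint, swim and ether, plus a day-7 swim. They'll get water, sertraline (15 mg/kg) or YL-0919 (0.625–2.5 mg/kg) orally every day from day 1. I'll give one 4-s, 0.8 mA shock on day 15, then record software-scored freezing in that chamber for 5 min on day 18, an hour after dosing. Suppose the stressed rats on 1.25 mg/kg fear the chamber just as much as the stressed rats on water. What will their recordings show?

The software scores time spent below a movement threshold, so equal fear gives equal scores as long as the two groups are otherwise about equally inclined to move. Since you record an hour after dosing, I would consider whether sedation could add immobility, or stimulation could break up freezing bouts.

Any lasting effect of restraint, swimming and ether on activity is shared by these two groups, as are the daily dosing routine and the shock. That leaves a motor effect of YL-0919 itself, which would need to be fairly marked. Mildly reduced walking doesn't usually register as freezing, because a rat that is sniffing, grooming or turning its head still crosses a properly set threshold. Likewise, a slight increase in exploratory drive does little to move a frightened rat.

YL-0919 is an antidepressant candidate with serotonergic activity, and 1.25 mg/kg orally is a low dose. Strong serotonergic stimulation can alter posture and movement, but there is little reason to expect that here, particularly after eighteen days of dosing, when acute motor effects of such drugs tend to have faded. I would therefore expect the scores to follow fear.

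A single 4-s, 0.8 mA shock should leave a clear memory of the chamber three days later. Both groups should show bouts of crouched stillness, broken by some scanning and exploration. If the stress procedure sensitises them as intended, both will freeze more than the handled controls. The exact percentage will depend on your chamber and scoring settings, and with ten rats each, the means will differ a little by chance.

**The stressed rats on 1.25 mg/kg should freeze for about the same proportion of the five minutes as the stressed rats on water, with overlapping individual scores and no apparent treatment benefit.**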